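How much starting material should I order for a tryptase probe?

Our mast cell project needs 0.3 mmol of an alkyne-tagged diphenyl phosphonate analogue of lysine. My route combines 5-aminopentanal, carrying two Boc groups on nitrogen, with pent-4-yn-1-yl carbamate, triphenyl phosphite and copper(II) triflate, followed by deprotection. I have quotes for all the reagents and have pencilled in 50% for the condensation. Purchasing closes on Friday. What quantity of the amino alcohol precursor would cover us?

Best answer: Change the aldehyde to 5-azidopentanal before you order. Your doubly Boc-protected version condenses in 5% yield or less, whereas the azide gives roughly 60–70% with your other reagents in dichloromethane. Buy 5-bromopentan-1-ol, displace with sodium azide, and oxidise with Dess-Martin periodinane. After condensation, free the amine with polymer-supported triphenylphosphine in THF with water.

Precedent is limited, so pilot all four steps. The bromide required is 0.3 mmol divided by the product of their fractional yields. Small azides can explode, so run small, shielded batches, never distil them, and wash out sodium azide before oxidation.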